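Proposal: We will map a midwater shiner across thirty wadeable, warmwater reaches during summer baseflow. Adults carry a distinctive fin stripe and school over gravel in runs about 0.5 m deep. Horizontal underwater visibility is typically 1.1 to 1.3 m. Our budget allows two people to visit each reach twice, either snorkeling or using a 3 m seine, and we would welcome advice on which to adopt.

Review: The choice is between recording an agile animal where it swims and having to secure it first. Securing it adds a step that can fail, probably because a creature that senses gear approaching moves aside while remaining perfectly observable. A hands-on method can thus feel dependable and still produce more false blanks.

These shiners are mobile, live in the open and can be recognised by eye, so I suspect that seining would shrink their mapped range and break it into fragments. This is an extrapolation from a few other species, however, and it needs checking.

I recommend provisionally adopting snorkeling. For chub, dace and bass it commonly gives two to three times the detections of a net this size, and it remains favoured near 1 m visibility. The marginal clarity is no argument for the seine, which also performs worse in cloudier water and, unlike snorkeling, gains nothing from depth.

Survey 100 to 200 m per reach, moving upstream at about 2 m per minute. At a subset, use both methods on each visit, snorkeling first because hauling disturbs the habitat. Estimate detection separately for each method, allowing for clarity and depth. If the advantage carries over, the snorkel estimate should be higher. Examine its uncertainty interval before dropping the net.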